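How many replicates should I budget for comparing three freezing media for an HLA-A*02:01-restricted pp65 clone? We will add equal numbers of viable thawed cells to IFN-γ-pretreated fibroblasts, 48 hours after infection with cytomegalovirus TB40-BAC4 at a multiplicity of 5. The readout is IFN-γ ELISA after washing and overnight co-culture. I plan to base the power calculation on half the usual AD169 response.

Unequal survival after thawing would be most people's concern, but you are matching viable counts.

My concern is that your expected signal is borrowed from a laboratory workhorse. Long-kept stocks have oddities that quietly become everyone's baseline. Standard yeast has a regulatory defect that raises free heme, so a sensor chosen in it can sit nearly empty in other strains and miss any decrease.

AD169 delivers unusually plentiful pp65, which probably explains why presentation seems to withstand the evasion protein US11. Halving its response could still greatly overestimate yours. All three media might then look alike, however many wells you used.

With TB40-BAC4, this recognition can be at background when T cells are first added at 48 hours, even after IFN-γ and although US2, US3 and US6 are missing. Findings vary among laboratories, so run a pilot before fixing replicates. Assay those supernatants undiluted, beside uninfected, peptide-loaded and AD169 controls. Vary timing, dose and effectors individually, including addition at infection, which can work with engineered T cells. Calculate replicates from a TB40-BAC4 condition in which your own clone clearly exceeds background.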